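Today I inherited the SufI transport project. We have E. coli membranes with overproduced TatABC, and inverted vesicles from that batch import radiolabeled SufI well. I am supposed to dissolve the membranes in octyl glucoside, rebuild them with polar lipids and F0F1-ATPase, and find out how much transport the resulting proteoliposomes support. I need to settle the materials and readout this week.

It is tempting to assume that active membranes yield a complete extract. However, the glycolipid MPIase, which appears to recruit precursors, carries over poorly, probably because of its hydrophilic glycan. Unless I put it back, I expect almost no transport. The detergent itself can stay.

I therefore need purified E. coli MPIase. I will prepare donor liposomes with MPIase and dioleoylglycerol, each at 25% relative to phospholipid, and combine one part with four parts proteoliposome phospholipid to reach roughly 5%. I will freeze, thaw and sonicate three times, then extrude at 0.4 µm.

After incubation with ATP and digestion with proteinase K, I will divide surviving SufI by input, allowing for loading. I must include the precursor band, because leader peptidase may be too dilute to process what enters.

This requirement rests on one laboratory's work, so I will check it by fusing half my preparation with donors containing dioleoylglycerol alone. Protonophore, detergent and twin-lysine controls should also lose protection. A modest signal, near that of our inverted vesicles, would be success.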